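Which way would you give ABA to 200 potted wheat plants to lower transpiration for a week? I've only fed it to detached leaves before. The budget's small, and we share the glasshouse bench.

I'd use a soil drench. It generally lasts longer than a spray, avoids wheat's poorly wetting leaves, and won't drift onto your neighbours' plants. Stand the pots in saucers to contain the runoff.

For roughly one-litre pots, start with 50 ml of 100 µM ABA on days 1, 3 and 5. That's 30 litres, or about 0.8 g, for 200 plants. Agricultural S-ABA, such as ProTone, is usually much cheaper than reagent grade, although it contains formulation additives. With powder, dissolve it in a little ethanol, keep the final solvent at 0.1% or less, and match that in the controls. Protect solutions from light, and remember that only half of racemic ABA is the natural form.

Because potting mix affects the dose, first try 0, 30, 100 and 300 µM on four pots each. Cover the soil and weigh daily for three days, then choose the lowest dose that gives the reduction you need and repeat it as the effect fades. Water by weight during the experiment, since treated pots will stay wetter.

Spraying is better if the pots are large or the drench proves too expensive. Try 100 µM with 0.05% Tween 20, about 5 ml per plant every day or two, and spray away from the bench, returning the plants once dry.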